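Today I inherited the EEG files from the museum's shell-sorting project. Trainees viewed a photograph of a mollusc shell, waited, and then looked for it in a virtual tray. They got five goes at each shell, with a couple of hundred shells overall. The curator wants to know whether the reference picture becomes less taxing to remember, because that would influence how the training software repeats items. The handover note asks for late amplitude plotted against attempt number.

My first impulse is to call that amplitude a late positive component and take higher to mean harder. But these cues are photographs of objects, and the waveform may well be mostly negative. If a negative slow wave subsides with practice, my line will slope upward, and I would wrongly tell the curator that repetition burdens her trainees.

So I need to see the wave before I name it. I'll use averaged mastoids, baseline to the 200 ms before the picture, and merge attempts. Then I'll draw Fz, Cz and Pz individually and map 475–700 ms. Sign depends on the reference, so location matters too. If it is sustained, negative and frontocentral, I'll take each trainee's signed Cz mean per attempt, without rectifying or hunting for peaks. Later attempts minus the first will be positive if the wave has shrunk.

A new shell should also enlarge the N2 (200–250 ms) and N400 (350–450 ms), so those get separate columns. Should the late effect mirror the N400 across attempts and electrodes, it might just be familiarity. This interpretation is not firmly established, and I'll check it against search performance before advising her.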